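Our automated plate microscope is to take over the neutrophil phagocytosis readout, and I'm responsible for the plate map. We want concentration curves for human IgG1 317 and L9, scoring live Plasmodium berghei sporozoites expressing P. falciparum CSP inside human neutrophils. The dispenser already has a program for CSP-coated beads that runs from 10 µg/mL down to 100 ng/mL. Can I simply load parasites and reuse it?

These antibodies drive robust sporozoite uptake at 5 ng/mL, twentyfold below the level where bead uptake starts to be largely lost. The saved program would therefore stop well above a dose that already works, whichever instrument reads the plate. I'll keep it for ranking antibodies on beads and write another for parasites.

The preparation needs to stay fixed, since washing and spinning may contribute to the gap. Each well gets 10,000 sporozoites and antibody, 7 minutes at 2,500 g, and 25 minutes of shaking at 37°C. I then add 10,000 neutrophils directly, give them 5 minutes at 2,500 g, and incubate for 25 minutes. Matched Fc-silent N297G wells define the background I must clearly exceed.

I'll pilot both targets this way at 0, 5, 100 and 1,000 ng/mL with one donor, watching parasite survival at the high end. Provided parasites respond at 5 ng/mL, I'll program 125, 25, 5, 1, 0.2 and 0.04 ng/mL plus 1 µg/mL, and revise once I see where the curve bends.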